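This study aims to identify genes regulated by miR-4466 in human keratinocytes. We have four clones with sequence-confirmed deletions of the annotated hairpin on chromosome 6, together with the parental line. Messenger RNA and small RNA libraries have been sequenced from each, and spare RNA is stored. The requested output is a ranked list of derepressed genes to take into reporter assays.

Target ranking will wait until loss of the mature RNA is established. Genotype is insufficient because miR-4466, like miR-1275, also matches transcribed ribosomal DNA (rDNA), most of which is missing from older assemblies.

**Candidate sources.** We will query a telomere-to-telomere assembly with the mature sequence, then realign small RNA reads, keeping multimappers and removing rDNA filters. Matches will remain candidates, since transcribed repeats need not yield mature RNA.

**Deciding measurement.** We will assay mature miR-4466 in every clone and the parent, using a target-free synthetic RNA pool as the blank. The surviving fraction will be the clone level divided by the parental level, after background correction and normalisation. Reports on such RNAs conflict: deletion can eliminate miR-1275 signal, while the outcome for miR-4466 is unknown. The analyst must therefore check it in these cells.

**Consequences for ranking.** Clones at blank level will be analysed as nulls. Those with partial loss will be treated as knockdowns. If levels are unchanged, we will not attribute expression differences to loss of miR-4466 or use unchanged genes to rule out targets.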